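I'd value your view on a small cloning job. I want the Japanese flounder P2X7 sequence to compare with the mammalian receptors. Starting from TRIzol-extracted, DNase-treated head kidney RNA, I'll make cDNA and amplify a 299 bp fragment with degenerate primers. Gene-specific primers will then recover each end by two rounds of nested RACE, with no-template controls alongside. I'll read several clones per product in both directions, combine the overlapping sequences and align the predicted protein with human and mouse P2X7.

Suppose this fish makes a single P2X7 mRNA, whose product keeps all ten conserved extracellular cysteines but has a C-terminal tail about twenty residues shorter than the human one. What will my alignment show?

A sequence assembled from separate amplifications could contain polymerase errors or join pieces of different transcripts. With a single P2X7 mRNA, however, there are no alternative isoforms to combine, and nested gene-specific primers with matching overlaps make joining to another P2X family member unlikely. Polymerase errors are generally scattered among clones, so a consensus of several should remove them. An error would have to dominate the clones and also strike a cysteine codon or the reading frame to alter the features in question.

An incomplete 3′ RACE product could also mimic a short tail if oligo-dT primed within an A-rich stretch. Priming inside the coding region would leave an open frame with no stop codon, though, which is readily distinguished from a real terminus followed by untranslated sequence.

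The alignment should therefore show the protein as it is: all ten extracellular cysteines in register with those of human and mouse, two transmembrane segments, and a C-terminal tail about twenty residues shorter. If the rest is of similar length, that means roughly 575 residues against the human 595. The missing residues may appear as internal gaps or an earlier end, with their exact placement less certain where the tails diverge.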